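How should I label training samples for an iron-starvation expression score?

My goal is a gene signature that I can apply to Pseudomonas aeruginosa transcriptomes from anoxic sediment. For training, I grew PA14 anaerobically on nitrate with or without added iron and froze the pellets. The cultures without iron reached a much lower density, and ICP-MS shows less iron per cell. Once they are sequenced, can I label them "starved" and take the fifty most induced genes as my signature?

Labeling samples by their medium is standard, but it assumes that the cells responded. In nitrate-respiring P. aeruginosa, iron omission can almost halt growth with PrrF and pvdS near baseline. Your density and ICP-MS readings cannot exclude that, so your score might mostly measure arrest.

Experience differs among laboratories, so run RT-qPCR for both transcripts on spare pellets before sequencing. If they are flat, rebuild the training set using calprotectin, which binds Fe(II) and can induce both by tens of times or more while cells keep growing.

Seed metal-replete cells at OD600 0.05 into anoxic, metal-replete medium containing 10 mM nitrate, 5 µM Fe(II), and 1 mM calcium. Compare 0, 10, and 20 µM calprotectin, with matched buffer, for about 8 hours at 37°C. Sequence the buffer control and the lowest dose giving both PrrF induction and rising viable counts.

When selecting genes, remember that calprotectin also withholds zinc, manganese, and nickel. Inspect znuA and mntH2, and favor known iron-regulated genes such as feoB and phuR. Leave out pvdA and antR, which can mislead anaerobically.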